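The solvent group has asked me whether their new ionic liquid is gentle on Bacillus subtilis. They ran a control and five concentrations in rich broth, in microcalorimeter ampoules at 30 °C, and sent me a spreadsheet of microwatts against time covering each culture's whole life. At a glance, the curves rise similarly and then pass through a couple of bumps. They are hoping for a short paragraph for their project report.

If I dash off "similar growth rates, no toxicity," I may clear a compound that disrupts everything after the first bump. I could even be wrong about the rise itself, because its rate combines top speed with nutrient saturation, and opposing changes can hide each other.

So my horizontal axis should be cumulative heat H, with power P on the vertical. That follows consumption and gets rid of delays. I'll use the bumps to cut each curve into successive phases, with no summing of components and no zeroing of H between them. Changeovers and late stress tails stay out.

For each piece I want P = r0·H·(H0 − H)/(H0 − H + Hf), with r0 the maximal rate, H0 the projected heat at depletion, and Hf the half-saturation constant. I must ask about the inoculum, since an appreciable one needs its heat equivalent added to the leading H.

The fitting is manageable in their spreadsheet. I read off the summit (Hm, Pm) and step s between 0.5 and 1. Each step gives H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. I minimize residuals, then try neighboring summits.

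What would convince me? I want residual standard deviations below roughly 1.5% of Pm, an opening slope consistent with the first phase's r0·H0/(H0 + Hf), and estimates that survive nudging the range and peak height. With s near 0.5, I can't disentangle the parameters, and I won't force a phase that peaks before half of H0.

Next I'll trace x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control through increasing doses. Distance from (0.5, 0.5) shows effect strength. Heading straight down means lost maximal rate, heading for the origin means lost affinity, drifting horizontally means compensation, and rising above 0.5 means stimulation.

Their paragraph gets both coordinates for every phase, with any IC50 labeled by phase and quantity. I'll explain that apparent affinity proves no mechanism, and request a repeat series, since the method's support comes from only a few metal exposures.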